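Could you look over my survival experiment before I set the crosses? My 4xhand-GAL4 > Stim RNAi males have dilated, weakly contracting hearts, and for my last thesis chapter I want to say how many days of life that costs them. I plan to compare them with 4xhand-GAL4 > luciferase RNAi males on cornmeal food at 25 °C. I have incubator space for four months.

Remove the wings from both genotypes first. This knockdown also damages wings, probably because hand is expressed in the wing hearts, and can make the lifespan deficit look about 2.5 times too large. Your luciferase controls have normal wings, so they cannot cancel that effect.

1. Collect males on their eclosion day, count age from then, and record wing damage. Keep damaged flies, since choosing normal ones could favor weak knockdown.
2. That day, cut both wings near the hinge under brief CO₂, handling every fly alike.
3. After recovery, house up to ten per vial. Transfer every three days, recording deaths and stuck flies.
4. Run at least three independent cohorts of about 30 per genotype. For each, subtract the wingless knockdown Kaplan–Meier median from the wingless control median.
5. Repeat with tinC-GAL4, which spares the wings. A similar deficit supports a cardiac cause, which clipping alone cannot establish.

Trapping by damaged wings is likely but unproven, and the inflation figure is rough. Keep winged groups alongside, and estimate your own wing contribution as the winged deficit minus the wingless deficit.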